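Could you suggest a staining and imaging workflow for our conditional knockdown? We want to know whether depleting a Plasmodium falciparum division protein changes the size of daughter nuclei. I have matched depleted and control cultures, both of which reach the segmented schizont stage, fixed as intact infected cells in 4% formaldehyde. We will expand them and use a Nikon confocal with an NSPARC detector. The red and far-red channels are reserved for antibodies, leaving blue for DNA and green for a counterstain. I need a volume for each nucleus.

Packed nuclei tend to merge when DAPI alone is thresholded, so use the green channel to mark their borders. DyLight 488 NHS ester can do this if you apply it in 3% bovine serum albumin (BSA). It then traces the nuclear envelope, along with the parasite and red cell membranes. The customary diluent for an amine-reactive dye, plain PBS, instead brings out rhoptries and centriolar plaques, which do little to separate nuclei.

1. Anchor, embed, denature and expand both samples normally, and measure each gel's linear expansion factor.
2. Move the gels back into PBS, block for 30 minutes in 3% BSA, incubate with primary antibodies and wash.
3. Prepare 10 µg/mL DyLight 488 NHS ester in 3% BSA/PBS with your secondaries and DAPI. This is the decisive step, because even a blocked gel gives the protein-density pattern if the dye solution lacks BSA.
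4. Shake gently for 2.5 hours at room temperature, protected from light.
5. Give three 10-minute washes in PBS with Tween-20, then expand again in water.
6. Acquire stacks with planes 0.2–0.3 µm apart, noting the diluent in each file.
7. Calculate DAPI minus NHS, and generate surfaces from the difference with an automatic threshold. Look through them for fused or fragmented nuclei.
8. Divide each volume by the expansion factor cubed, which is about 91 for a 4.5-fold gel. These are still volumes of stained DNA.

Before staining everything, cut up one gel and try each diluent. Choose by edge contrast, regardless of brightness: single BSA slices should show the host outline, parasite borders and a ring around every nucleus. Confirm in both conditions that subtraction leaves nuclear interiors intact, since the knockdown could alter morphology. Support for this approach is narrow, its benefit has not been quantified, and the signal is not known to be lipid-specific.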